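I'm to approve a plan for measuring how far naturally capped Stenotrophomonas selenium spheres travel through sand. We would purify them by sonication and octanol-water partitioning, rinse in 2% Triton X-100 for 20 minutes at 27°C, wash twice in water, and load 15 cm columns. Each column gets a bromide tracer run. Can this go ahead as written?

Channelling is the obvious fear, but the tracer will expose bad packing. I'm less easy about treating a surface and then assuming that the particle is unchanged. Dispersion probably depends more on which coating molecules leave than on how many, so a slight loss could have a large effect. If our rinse makes clusters, the sand may strain them out, and I'd underestimate how far native particles move.

Triton can do that. It takes less of the lipid-rich cap than boiling 10% SDS but can cause more aggregation. Swapping to SDS wouldn't settle things, since diameter may hold or climb, even for one strain, and nobody knows why.

Findings vary between labs, so I need our own. I'll split three batches into rinsed and unrinsed portions and assay lipid, protein and carbohydrate per milligram of dry particles. Aggregation gets its own measurements, by light scattering and electron microscopy. If the rinsed portions cluster, I'll drop the rinse before we load any columns.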